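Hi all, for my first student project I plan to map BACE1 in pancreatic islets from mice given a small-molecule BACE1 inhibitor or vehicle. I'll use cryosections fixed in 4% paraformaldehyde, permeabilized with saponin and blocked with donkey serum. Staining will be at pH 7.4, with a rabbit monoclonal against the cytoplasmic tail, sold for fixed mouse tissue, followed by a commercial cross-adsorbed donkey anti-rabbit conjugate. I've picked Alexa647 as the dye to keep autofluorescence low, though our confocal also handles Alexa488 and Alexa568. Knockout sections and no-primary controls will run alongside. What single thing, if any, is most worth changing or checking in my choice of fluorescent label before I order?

A label could spoil this comparison by producing false islet signal, hiding real signal or responding differently in treated and vehicle tissue. The last would be the most misleading, because it could pass for a drug effect. An inhibitor can compete with a fluorescent probe that binds the BACE1 active site, but this antibody recognizes the cytoplasmic tail, across the membrane from the catalytic domain. The dye is carried on a secondary antibody, so inhibitor occupancy has no evident way to affect it.

False signal could come from fixed pancreas autofluorescence or from sticking of the conjugate. Autofluorescence is generally weaker in the far red, which favors Alexa647 over both alternatives. Donkey serum and cross-adsorption limit nonspecific binding, and a rabbit primary avoids the usual problem of detecting endogenous mouse immunoglobulin. The no-primary sections will reveal residual background, while the knockout will expose off-target primary binding, including any to the related BACE2 in islets.

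Signal might instead be lost if the label could not reach its target or fluoresce there. BACE1 occupies acidic compartments in living cells, but fixation and permeabilization abolish those gradients, staining is at pH 7.4, and Alexa647 is largely insensitive to pH anyway. Sectioning and saponin, kept in the antibody buffers as usual, give access to the tail, and changing the dye would barely alter the size of the conjugate. The longer wavelength costs some resolution, but too little to matter for mapping islets, and bleaching is manageable with ordinary confocal settings and mounting medium.

Nothing in the choice of label poses enough risk to warrant a change or an extra check. The Alexa647 conjugate can be ordered as planned.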